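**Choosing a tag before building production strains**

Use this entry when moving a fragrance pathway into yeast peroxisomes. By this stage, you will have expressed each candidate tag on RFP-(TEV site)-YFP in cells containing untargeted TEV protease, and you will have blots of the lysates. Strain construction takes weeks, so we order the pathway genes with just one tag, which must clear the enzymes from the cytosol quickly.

Most people would order whichever tag shows the least cleavage. However, TEV probably follows its substrate into peroxisomes and keeps cutting, making very different tags look equal.

1. Image at matched expression, with cytosolic and punctate RFP both measurable, because only cuts preceding import strand RFP outside.
2. Measure B, background-corrected mean RFP in YFP puncta over that in cytosol, because YFP marks the peroxisomes.
3. Calculate f = Bv/(Bv + 1 − v), with peroxisomal volume fraction v ≈ 0.0085, to turn brightness into an approximate share.
4. Choose the highest f, then test one enzyme before ordering everything, because cargo affects import.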